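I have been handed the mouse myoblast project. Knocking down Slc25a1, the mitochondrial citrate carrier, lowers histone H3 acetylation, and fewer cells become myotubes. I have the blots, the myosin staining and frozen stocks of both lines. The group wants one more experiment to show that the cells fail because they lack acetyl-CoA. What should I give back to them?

Total acetyl-CoA can rise without restoring cell fate, probably because different sources feed different pools. In airway basal cells short of citrate export, ACSS2 overexpression raises the total, yet with acetate it worsens ciliation, whereas restoring citrate helps partially. So I will supply citrate, expressing SLC13A5 if my myoblasts lack an uptake transporter. I will compare transporter alone with transporter plus citrate, verify that intracellular citrate rises, and score myotubes. Muscle may differ, so acetate gets its own test, but its failure would not exclude an acetyl-CoA mechanism.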